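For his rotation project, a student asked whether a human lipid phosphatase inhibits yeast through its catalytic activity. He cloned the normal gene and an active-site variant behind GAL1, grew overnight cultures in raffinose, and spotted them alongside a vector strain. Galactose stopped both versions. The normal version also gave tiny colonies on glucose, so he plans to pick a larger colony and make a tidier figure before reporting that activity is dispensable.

The untidy plate may hold the finding, and picking a large colony could lose it by selecting a suppressor. Glucose does not silence GAL1 completely, and each phosphatase molecule can turn over many lipids. After induction, even a badly impaired variant may be abundant enough to halt growth. Once both strains have stopped, galactose cannot reveal how different they are.

He should retransform and keep several independent isolates in selective glucose, dropping the raffinose step because it relieves repression. He should then set each culture to an OD600 of 1.0 and spot 4 µL of fivefold dilutions on both sugars. After three to five days at 30°C, the first comparison to make is normal enzyme against variant on glucose. If the variant keeps pace with vector while the normal enzyme lags, his report should say that the data support catalytic dependence.

He also needs a blot after short induction to show that the variant is produced. These plates cannot establish whether its effect on galactose comes from leftover activity or protein excess. An in vitro activity assay would help distinguish them.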